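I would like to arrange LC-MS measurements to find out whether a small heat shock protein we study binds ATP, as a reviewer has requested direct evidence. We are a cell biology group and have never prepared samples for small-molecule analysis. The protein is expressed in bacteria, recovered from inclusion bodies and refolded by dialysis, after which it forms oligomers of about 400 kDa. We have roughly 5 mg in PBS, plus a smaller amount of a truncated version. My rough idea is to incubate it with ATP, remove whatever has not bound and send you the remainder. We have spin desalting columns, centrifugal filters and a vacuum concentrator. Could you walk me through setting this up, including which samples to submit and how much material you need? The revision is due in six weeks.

We can measure this, but I would skip removing the unbound ATP. Small heat shock proteins are ATP-independent chaperones, so any binding is probably weak and would be lost during desalting. Instead, use your centrifugal filters to sample the free ATP at equilibrium. Binding will lower its concentration in the filtrate.

Exchange the protein into 100 mM ammonium acetate, adjusted to pH 7, with 1 mM magnesium acetate, because PBS interferes with LC-MS. Check a small portion for precipitation first. Aim for 200 µM subunits, or 4 mg/mL for a 20 kDa protein. Incubate 100 µL with 20 µM ATP for 20 minutes at room temperature, then spin briefly in a prerinsed 10 kDa filter, collecting only about 20 µL. Remove all rinse liquid beforehand, since dilution mimics binding.

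Prepare triplicates of protein with ATP, ATP without protein, and protein with ATP plus 2 mM magnesium AMP-PNP as a competitor. Add a protein-only control, a buffer blank, a protein-free competitor control and some unfiltered ATP solution. This uses about 3 mg. Include the truncated version at the same molarity if it lacks the proposed site. Freeze the filtrates without drying and send them on dry ice. Each 20 µL is ample, and we will add labeled standard and also measure ADP, since contaminating bacterial ATPases can consume ATP.

Also freeze 25 µL of each protein preparation, unfiltered and never given ATP, for us to extract with 80% methanol. Bacterial ATP and ADP can persist through denaturation and dialysis, and the ATP-only control misses them. Expect traces at most, but we will account for any before calculating binding or attributing ADP to hydrolysis.

Send those with one pilot pair, with and without protein, next week, and aim for the full set by week three. Meanwhile, confirm that the refolded protein suppresses aggregation of a model client, or a negative result will mean little.

A dissociation constant of 200 µM would roughly halve the free ATP, whereas 1 mM would lower it by only about 16%, near the practical limit. If the pilot shows nothing, saturation transfer difference NMR is the best fallback, as it suits weak binding to large oligomers and needs under 1 mg. Ask about instrument time now to protect your deadline.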